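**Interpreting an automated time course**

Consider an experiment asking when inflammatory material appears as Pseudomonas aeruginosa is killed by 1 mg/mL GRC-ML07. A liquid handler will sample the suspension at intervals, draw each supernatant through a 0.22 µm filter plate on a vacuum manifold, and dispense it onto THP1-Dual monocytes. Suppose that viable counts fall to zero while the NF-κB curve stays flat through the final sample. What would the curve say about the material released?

Such a curve would show only that the filtrates were inactive. Once killing is complete, this supernatant can be expected to raise NF-κB activity severalfold, and 0.22 µm filtration reduces that response to baseline. Building the membrane into a multiwell plate still puts it between the sample and the cells. Agreement among time points offers no reassurance, because all undergo the same step.

The membrane might retain aggregates, catch cell fragments or adsorb soluble stimulants. Bypassing it avoids the loss in every case.

Program the handler to divide each supernatant, routing only a comparison aliquot through the manifold. Spread 100 µL of both portions on Mueller–Hinton agar and incubate overnight at 37 °C. Interpret only time points with no colonies, since earlier samples containing survivors mix the effects of living and killed bacteria. Expose the monocytes for 20 hours, with buffer and lysin controls and a viability measurement.

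Plot the sterile, unfiltered samples as the time course, and show the filtrates beside them as a measure of processing loss.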